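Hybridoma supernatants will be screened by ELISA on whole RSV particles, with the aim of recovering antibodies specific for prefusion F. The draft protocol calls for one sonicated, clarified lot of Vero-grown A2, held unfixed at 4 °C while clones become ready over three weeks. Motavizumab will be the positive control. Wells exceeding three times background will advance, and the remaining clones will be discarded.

Negative wells would be uninterpretable with the drafted antigen. It could contain little prefusion F initially and would lose nearly all of it within three days, while motavizumab still passed the plates. The desired clones would be discarded.

Virus will instead be collected at 60–63 hours without sonication and fixed immediately in about 0.05% formaldehyde at 25 °C for 24 hours to slow the decline. Every plate will include AM22 as a prefusion control. Clones will be scored negative only on plates where AM22 binds strongly, and other plates will be repeated with harvest-day virus.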